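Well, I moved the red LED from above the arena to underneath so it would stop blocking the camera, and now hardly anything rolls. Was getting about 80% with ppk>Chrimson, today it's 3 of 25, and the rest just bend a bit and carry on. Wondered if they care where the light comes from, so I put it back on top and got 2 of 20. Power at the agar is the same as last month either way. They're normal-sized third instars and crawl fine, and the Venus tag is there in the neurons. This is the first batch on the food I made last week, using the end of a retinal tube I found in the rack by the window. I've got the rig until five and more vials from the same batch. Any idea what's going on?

The retinal is by far the likeliest culprit. It degrades with light, warmth and air, and Chrimson needs it to work, while Venus glows regardless. Bending without rolling fits weak activation, and you've already ruled out LED position and power.

Here's how I'd use the time until five:

1. Get fresh all-trans retinal, or borrow some that's been kept frozen and dark. Make a 100 mM stock in ethanol (about 28 mg/ml), and dilute it to 0.5 to 1 mM in food or yeast paste. Let cooked food cool below about 50°C first, since adding retinal hot could cause the same problem.
2. Move some larvae from your remaining vials onto it now, and put siblings on the same food with ethanol alone. Wrap both in foil and keep them at 25°C. Choose second or early third instars, because wanderers have stopped feeding.
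3. If anyone has ppk>Chrimson larvae on known good retinal food, test ten alongside yours. That's the quickest way to pin it on this batch.
4. Touch a few of yours on the side with a probe at about 46°C. Normal rolling shows that the nociceptors and motor circuit work, leaving Chrimson activation as the weak link.
5. Try a few refed larvae just before five. Recovery would be telling, but a few hours may be too short, so book a slot to compare about 20 per group after 24 hours.

If rolling comes back only with fresh retinal, you have your answer. If it doesn't, rear a new cross on fresh retinal food in darkness from hatching, checking the parent stocks as you go. Also make sure the vials haven't been sitting in the light, which both destroys retinal and can desensitize the pathway through chronic activation.

I wouldn't collect real data from this batch. Store the new stock in single-use, foil-wrapped aliquots at -20°C, and once you're back near 80%, move the LED underneath again. It should work there at the same power.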